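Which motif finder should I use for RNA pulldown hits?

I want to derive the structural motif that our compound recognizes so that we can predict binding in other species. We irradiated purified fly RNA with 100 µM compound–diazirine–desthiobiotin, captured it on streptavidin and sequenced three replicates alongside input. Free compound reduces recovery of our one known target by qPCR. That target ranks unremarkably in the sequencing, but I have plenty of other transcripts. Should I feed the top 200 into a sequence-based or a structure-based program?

**Best answer**

Hold off on both, because that list may describe your tag. Desthiobiotin or its linker seems to bind RNA weakly, and irradiating with it present traps enough bystanders to hide a real target. A motif finder could faithfully model those bystanders. Your competition result is compatible with all of this, since specific and nonspecific capture can coexist.

I would rebuild the list with the tag added after UV. Expect to sacrifice about half your material, and do it anyway.

1. Replace the tag with a terminal alkyne, for instance by acylating an amine with 4-pentynoic acid NHS ester. Make the corresponding diazirine-alkyne without your compound too.
2. Give each probe 30 minutes with 5–10 µg refolded RNA, keeping some input. Expose to 365 nm for 15 minutes and precipitate with ethanol.
3. Click for an hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Precipitate once more.
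4. Capture denatured RNA on streptavidin for an hour. Do two washes apiece in 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
5. Release it in 95% formamide, 10 mM EDTA (95 °C, five minutes) and clean it on a column.
6. Try 10–100 µM probe, following your target and two unrelated RNAs by RT-qPCR. Percent input is 100 × f × 2^(Ct_input − Ct_pulldown), where f is the input fraction kept. Pick the best target-to-background ratio. The control should be nearly empty, and free compound should displace only the target.
7. Sequence triplicates against that control, depleting rRNA if you need mRNA coverage. Begin with log₂ fold change above 0.5 and adjusted p below 0.05, since real enrichment may be under twofold.

Search for motifs among hits that survive competition. The evidence here is one bacterial ligand–riboswitch system, so test your own case by seeing what a compound-free version of your tagged probe captures.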